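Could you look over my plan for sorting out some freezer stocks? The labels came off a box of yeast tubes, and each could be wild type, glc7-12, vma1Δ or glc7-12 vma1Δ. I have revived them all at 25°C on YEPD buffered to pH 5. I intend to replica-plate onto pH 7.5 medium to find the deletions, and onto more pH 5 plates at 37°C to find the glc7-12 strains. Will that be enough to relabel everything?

Add unbuffered YEPD at 25°C and 37°C, and use those plates to distinguish glc7-12 from wild type. The glc7-12 single mutant grows at 37°C on pH 5 YEPD, so your present plan could label it as wild type. This medium suppresses rsp5-1 too, should you ever sort those stocks.

Put known wild-type and glc7-12 strains on both media at both temperatures. These controls matter because the evidence for suppression is limited and backgrounds may differ. If the known mutant grows at 37°C on both media, check its identity and the incubator before scoring anything.

Then sort the stocks in this order.

1. Identify vma1Δ carriers by poor growth at pH 7.5 and 25°C.
2. Among the remaining stocks, assign glc7-12 to those that fail on unbuffered YEPD only at 37°C.
3. Compare the vma1Δ carriers on pH 5 plates. They should look alike at 25°C, but double mutants should grow much worse than vma1Δ alone at 37°C.

Resolve doubtful tubes by sequencing GLC7.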